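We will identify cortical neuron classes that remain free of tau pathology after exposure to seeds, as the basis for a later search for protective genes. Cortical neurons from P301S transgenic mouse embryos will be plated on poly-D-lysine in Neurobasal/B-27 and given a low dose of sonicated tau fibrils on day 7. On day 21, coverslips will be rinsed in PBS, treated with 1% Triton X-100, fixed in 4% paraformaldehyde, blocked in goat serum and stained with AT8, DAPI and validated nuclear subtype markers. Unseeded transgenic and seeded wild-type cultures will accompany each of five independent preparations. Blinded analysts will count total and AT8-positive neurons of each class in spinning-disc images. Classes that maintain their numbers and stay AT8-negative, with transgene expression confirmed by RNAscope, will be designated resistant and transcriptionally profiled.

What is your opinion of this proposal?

Calling a class resistant requires that its neurons survive, contain tau that could aggregate, and remain identifiable. Your counts address the possibility that vulnerable cells simply die, while RNAscope guards against classes that do not express the transgene. Unseeded transgenic cultures reveal spontaneous pathology, and seeded wild-type cultures control for signal from the inoculum. Poor seed uptake could also keep a class negative, but that is a legitimate form of protection for your later search to resolve.

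My main concern is applying 1% Triton before fixation. This usefully removes soluble tau, so that the remaining AT8 signal reflects insoluble material. However, it also dissolves membranes in unfixed neurons, can extract nuclear proteins, and can detach cells from the coverslip. Subtype transcription factors differ in how tightly they bind chromatin, so validation in conventionally fixed cells does not establish that they survive this treatment. DAPI would still show retained nuclei, but could not identify their class.

Those losses could affect both parts of your definition. If diseased neurons detach or lose their markers more readily, their class will look cleaner than it is. Large losses would show against the unseeded cultures, but a low seed dose may produce inclusions in only a small minority of neurons, whose disappearance could fall within ordinary counting variation. Extraction also removes soluble phosphorylated tau, including some early assemblies. A class accumulating these could keep its numbers, express the transgene and appear AT8-negative despite responding to the seeds, though findings are mixed across labs on whether seeding produces this extractable AT8 signal. None of the present controls shows what was there before extraction.

I think the overall logic is good, but I am moderately confident that relying only on extracted coverslips risks false resistance calls. I would proceed with one addition, which is to fix sister coverslips from every condition before permeabilising them. Use these for class counts and total AT8 staining, and profile only classes that maintain their numbers and show no seed-induced AT8 increase under either treatment.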